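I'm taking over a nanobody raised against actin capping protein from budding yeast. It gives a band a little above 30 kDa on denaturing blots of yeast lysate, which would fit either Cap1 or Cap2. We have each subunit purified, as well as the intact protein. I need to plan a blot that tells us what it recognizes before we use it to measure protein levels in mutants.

Separate Cap1 and Cap2 lanes could both be blank even if capping protein is the target. Chromatibody gives a histone-sized band but binds the H2A–H2B dimer and neither histone alone. Nothing establishes that this extends to capping protein, but checking costs one lane.

I'll load Cap1, Cap2 and the heterodimer at matched subunit amounts beside lysate, using our usual gel. If only the pair reacts, I'll incubate each blotted subunit with its soluble partner before probing. I'll also run an ELISA with subunits and dimer coated at 10 µg/ml.

Why would a dimer binder work after SDS at all? The mechanism isn't known. H2A and H2B may overlap in the gel and reassociate on the membrane as SDS washes out, or histone might leach off and rebind during incubation. Both are guesses.

If one subunit reacts alone, I'll use the nanobody to measure it. If all purified lanes are blank, I'll test native binding. If overlay and ELISA confirm a need for both, I'll name the heterodimer and choose another antibody for measuring individual subunits.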